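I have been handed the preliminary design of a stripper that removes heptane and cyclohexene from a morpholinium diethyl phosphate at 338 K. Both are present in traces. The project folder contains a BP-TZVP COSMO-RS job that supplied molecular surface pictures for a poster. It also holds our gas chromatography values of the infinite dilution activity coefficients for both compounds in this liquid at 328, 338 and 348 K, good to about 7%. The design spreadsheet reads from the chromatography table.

Seeing hydrocarbons, this anion and BP-TZVP together makes me ask where the design numbers come from. If they were predictions, I would expect them to be too low, and moving up to FINE could leave heptane about ten times too high. I would then start from BP-SVP-AM1 and compare all three levels for each solute family. Labs disagree somewhat about that pattern, so anyone relying on it should check it against data for their own liquid.

Here, however, the spreadsheet uses measurements on the right solutes, in the right liquid, at the operating temperature. The calculation only made pictures, so its bias has no route into the design. Even the best level would leave me uncertain by about a factor of two, which is far worse than what I already have.

I will therefore use the measured 338 K values as they stand. At low pressure, I can get each equilibrium ratio from K = γ∞ × Psat/P, where Psat is the pure solute's vapour pressure and P is the column pressure. Then I will size the stripper and repeat the sizing at both ends of the measurement uncertainty.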